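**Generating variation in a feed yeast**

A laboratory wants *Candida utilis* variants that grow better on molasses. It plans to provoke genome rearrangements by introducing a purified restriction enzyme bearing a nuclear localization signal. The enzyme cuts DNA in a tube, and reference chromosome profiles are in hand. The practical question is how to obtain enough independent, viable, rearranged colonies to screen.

The customary first step, stripping the wall, sacrifices robustness without a demonstrated gain in uptake when Xfect is the carrier. Keep the cells whole and attend to buffer and culture age. Suspend early-log cells in 10 mM MES, pH 6.0, omitting salt, which favors delivery over PBS. Complex titrated amounts of enzyme with Xfect for 30 minutes, expose the cells for an hour, and wash. Plate after 30 minutes in YPD at 30°C. Strains and cargoes may differ, so confirm rearrangements at the enzyme's recognition sites before scaling up.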